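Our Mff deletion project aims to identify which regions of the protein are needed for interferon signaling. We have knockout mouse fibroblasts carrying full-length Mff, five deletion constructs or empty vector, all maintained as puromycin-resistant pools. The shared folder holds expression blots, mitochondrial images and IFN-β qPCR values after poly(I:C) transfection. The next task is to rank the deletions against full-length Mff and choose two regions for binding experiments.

1. Before ranking anything, confirm that full-length Mff raises IFN-β above empty vector. Stable wild-type Mff can become overphosphorylated at its AMPK site and lose signaling activity, leaving no valid benchmark.
2. Measure phosphorylated relative to total Mff against parental cells, locating the serine 146 equivalent in each construct. Expression and shape cannot substitute, because phosphorylated Mff still drives fission. Supporting evidence is limited, so check our pools directly.
3. Repeat the panel transiently to avoid the effect of stable expression. Lipofect about 1.25 µg per six-well-plate well without selection, including vector and unstimulated controls because DNA can induce interferon.
4. After about 24 hours, transfect well-fed cells with 1 µg/mL low-molecular-weight poly(I:C) and harvest eight hours later. Starvation activates AMPK, and late sampling conceals defects.
5. Recheck phosphorylation and confirm that full-length Mff restores IFN-β and MAVS puncta. Only then rank by (deletion − vector)/(full-length − vector), because a denominator near zero makes scores meaningless.
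6. Build any stable follow-up lines on S146A, which blocks this phosphorylation at the cost of normal AMPK regulation.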